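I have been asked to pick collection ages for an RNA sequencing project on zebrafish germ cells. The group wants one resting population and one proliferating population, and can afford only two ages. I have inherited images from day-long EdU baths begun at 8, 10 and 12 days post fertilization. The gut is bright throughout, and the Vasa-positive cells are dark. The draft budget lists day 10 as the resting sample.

Before spending anything, I need evidence that those cells are resting. Bright gut only tells me that gut incorporates EdU. Germ cells at these ages can stay dark while multiplying, so my supposed resting sample could be highly active.

I will fix larvae at each candidate age and stain for Vasa and phospho-histone H3, which cells make themselves. Will positives be too rare? They should be plentiful, perhaps half the germ cells around day 10, provided I amplify with HRP and tyramide and include nucleus-wide prophase staining. I will titrate against a no-primary control, hold conditions constant, and image entire gonads at steps of 5 µm or less.

For each gonad, I will divide positive germ cells by total germ cells and multiply by 100. Amplification might pick up G2 cells, so I cannot turn that into a division rate.

Not every lab sees EdU fail, so I will also count germ cells every other day from day 8 to 14. If numbers climb around day 10, that sample loses its resting label.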